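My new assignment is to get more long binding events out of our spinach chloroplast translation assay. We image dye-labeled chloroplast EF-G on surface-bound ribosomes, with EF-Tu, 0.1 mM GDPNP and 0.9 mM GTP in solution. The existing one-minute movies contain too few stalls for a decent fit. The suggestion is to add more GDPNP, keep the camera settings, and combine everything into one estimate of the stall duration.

Adding analog could change the very duration I am estimating. Bacterial EF-G seems to release GDPNP while staying on the ribosome. Capturing GTP then lets it hydrolyze and depart, whereas capturing analog renews the stall. Pooling could therefore blend lifetimes that differ severalfold. This mechanism rests on kinetics, and the chloroplast factor needs its own titration.

1. I will budget with τ ≈ τ0(1 + aR), where R is GDPNP:GTP, 1/τ0 is the analog's dissociation rate, and a is its relative capture efficiency. With a = 1, moving from 1:9 to 3:1 lengthens stalls nearly fourfold. The formula is unvalidated, so I will allow another factor of two.

2. I will dim the laser until the bleaching lifetime is about ten times the longest expected τ, or correct using 1/τ = 1/τobserved − 1/τbleach. Otherwise bleaching could hide the trend. Movies will last several minutes, with truncated events treated as censored.

3. The essential experiment is 1:9, 1:2 and 3:1, all at 1 mM total nucleotide, alongside GTP alone.

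4. If I can get a stepping readout, I will set aside unproductive visits, which dilute the slow fraction.

5. Each condition gets its own maximum likelihood fit to p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast). Sharing τslow would erase the effect I am testing. The slow fraction f also stays free, since it need not equal the analog fraction.

6. If only f increases, the data fit departure with analog still bound. If τslow increases too, exchange is supported, and I will quote each lifetime with its ratio. I will also inspect long events for fluorescence gaps, which could mean one protein replaced another.

7. I will choose our routine mixture by counting complete long events per movie, because longer stalls and bleaching can cancel the benefit of a higher fraction.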